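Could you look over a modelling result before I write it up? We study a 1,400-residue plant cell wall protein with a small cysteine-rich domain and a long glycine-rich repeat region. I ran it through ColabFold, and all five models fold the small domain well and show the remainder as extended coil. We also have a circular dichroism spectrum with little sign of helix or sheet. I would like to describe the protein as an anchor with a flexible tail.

Hold that description until you have counted the non-gap sequences at each alignment position. ColabFold's MMseqs2 search can cover a globular domain while missing the repeats beside it, and unaligned repeats tend to be drawn as coil. Your five models share one alignment, so their agreement cannot exclude this.

If the tail is poorly covered, changing the search matters most. Cut the protein into pieces below about 1,000 residues, with domains intact and repeats unmasked. Run Jackhmmer against UniRef90, small BFD and MGnify, merge the hits, and start with minimums of 50% query coverage and 20% identity. This can yield hundreds of times more sequences, but check that they lie over the tail. Then predict five models with eight ensemble passes and relax them with Amber.

A topology that returns in independent runs is a reasonable hypothesis, even at a pLDDT near 50. Report depth and pLDDT by domain for both searches. Support for this approach is narrow, and your tail could really be disordered. Your spectrum cannot decide, because polyglycine-II can resemble disorder, so seek diffraction or NMR data.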